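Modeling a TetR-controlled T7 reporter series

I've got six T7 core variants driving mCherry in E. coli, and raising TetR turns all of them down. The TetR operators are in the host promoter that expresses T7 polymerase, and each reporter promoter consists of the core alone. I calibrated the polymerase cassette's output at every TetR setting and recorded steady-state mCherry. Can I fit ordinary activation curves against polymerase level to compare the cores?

Your curves arise because TetR lowers polymerase supply, and each core responds to what remains. A separate leak term, proportional to polymerase level over the core's activation constant, is needed when repressor acts at the T7 promoter itself and cannot fully silence it. Your reporter promoters have no operator, and your calibration already captures residual polymerase expression.

Go ahead with G = β + αx^m/(1 + x^m), where x = T/K_A and T is calibrated polymerase level. Fit a shared background β, maximum α and exponent m, with one K_A per core. Lower K_A means a stronger core.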